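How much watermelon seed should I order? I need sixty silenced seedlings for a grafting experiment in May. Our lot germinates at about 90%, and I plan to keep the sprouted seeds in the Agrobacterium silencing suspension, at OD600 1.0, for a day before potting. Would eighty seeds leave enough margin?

Your estimate assumes that an intense, lengthy treatment will work on nearly everything. Beyond an optimum, though, added intensity can undo its own benefit. Bacteria given a large ultraviolet dose can yield fewer mutants than with a small one, probably because too few survive. If your inoculum similarly overshoots, eighty seeds could leave you with fewer than twenty useful plants.

Day-long soaks of bottle gourd silence about four times as many seedlings at OD600 0.4 as at 1.0, though nobody is sure why. Watermelon responds at 0.4, but its optimum isn't established. Before ordering, peel some seeds, as watermelon needs this for effective silencing, and try one-day soaks at 0.2, 0.4, 0.6, 0.8 and 1.0, in replicate, with a bleaching reporter and matched empty-vector controls. Choose the best density, divide sixty by its usable silenced seedlings per starting seed, and add a margin.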